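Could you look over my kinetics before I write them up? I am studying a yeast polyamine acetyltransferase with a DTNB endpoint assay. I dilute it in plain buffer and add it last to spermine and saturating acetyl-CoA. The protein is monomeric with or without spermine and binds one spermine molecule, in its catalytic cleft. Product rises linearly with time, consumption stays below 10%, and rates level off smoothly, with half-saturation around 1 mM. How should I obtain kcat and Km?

Curves like yours arise as increasing spermine fills the catalytic site, until turnover limits the rate. Each acetyl transfer releases one CoA, whose thiol gives the DTNB signal.

The order of addition becomes a concern with SpeG enzymes, where polyamine also binds an allosteric site between subunits. Diluting those without polyamine can greatly depress their apparent efficiency, so one keeps it present and starts with acetyl-CoA. Your protein remains a monomer and binds spermine only in its catalytic cleft. It has no such site to fill, and a millimolar half-saturation gives you no reason to change your procedure.

Keep adding enzyme last. Subtract matched enzyme-free blanks, convert absorbance to CoA concentration with thiol standards, and divide by reaction time. Fit v = Vmax·S/(Km + S) by nonlinear regression, where S is spermine concentration, and inspect the residuals. Divide Vmax by the enzyme concentration to get kcat. Report both constants with confidence intervals, along with the pH, temperature, acetyl-CoA concentration, and how you started the reaction.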